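SNAP labelling is meant to show how much new mitochondrial protein a T cell makes, by attaching dye to it. During the warm wash that follows, though, cells keep sending labelled protein for digestion. The fastest recyclers end up dim and pass for poor producers, even with identical timing.

My takeaway is that a signal records whatever survives, and consistent handling cannot turn that into a synthesis rate.

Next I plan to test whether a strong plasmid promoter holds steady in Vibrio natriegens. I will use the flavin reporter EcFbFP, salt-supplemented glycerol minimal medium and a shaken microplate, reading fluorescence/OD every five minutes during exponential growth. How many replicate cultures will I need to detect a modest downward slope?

I too would be counting survivors. EcFbFP is my labelled protein, and its breakdown could tilt every well downward. More replicates would only make me surer of a false shutdown. Chilling won't help me, since the loss would occur during growth itself.

In E. coli, heavily expressed EcFbFP and PpFbFP lose fluorescence/OD in minimal medium, especially glycerol, despite steady promoter activity. Degradation contributes, and flavin scarcity might. I can only suspect the same in Vibrio, so a pilot comes first. I'll switch to iLOV and run it aerobically against YFP, matching promoter, vector and medium. If their slopes agree, I'll use the variation between iLOV cultures to set the replicate number.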